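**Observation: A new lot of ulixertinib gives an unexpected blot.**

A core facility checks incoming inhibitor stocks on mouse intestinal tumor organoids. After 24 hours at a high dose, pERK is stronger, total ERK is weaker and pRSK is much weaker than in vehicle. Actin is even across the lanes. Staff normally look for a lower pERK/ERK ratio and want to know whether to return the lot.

**Likely cause:** This pattern fits an active drug. Ulixertinib is an ATP-competitive ERK inhibitor, and prolonged treatment can lower total ERK while pERK rises, much as capivasertib can do to AKT. Reduced phosphorylation of the substrate RSK is the useful evidence of inhibition. The pERK/ERK ratio misleads because phosphorylated ERK can be inhibited and because losing ERK raises the ratio further.

**Resolution:** Keep the lot while you establish a suitable test. ERK loss occurs in some cancer cells, but it should not be assumed for these organoids.

1. Run about three independent pilots with a trusted stock at the same dose and duration, including replicate vehicles and a viability check.
2. Divide pRSK, pERK and ERK individually by actin, then express each relative to vehicle.
3. Fix a pRSK cutoff that separates treatment from vehicle variation, and note the direction of pERK.
4. Approve lots that meet the cutoff with even loading, whether or not total ERK declines.

If all bands fade together, check sample recovery and organoid health before judging the compound.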